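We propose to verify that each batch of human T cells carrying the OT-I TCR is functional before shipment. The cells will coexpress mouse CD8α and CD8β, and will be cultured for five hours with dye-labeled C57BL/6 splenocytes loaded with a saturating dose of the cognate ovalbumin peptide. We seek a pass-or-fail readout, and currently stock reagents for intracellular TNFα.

Poor binding of human CD8 to mouse MHC is the obvious objection, but the mouse coreceptor answers it.

I also considered whether a signal with requirements beyond recognition might hide working cells. In NMR contact mapping, a sugar can touch a protein yet give no signal because its lines broaden, probably through exchange. With untreated splenocytes, TNFα can similarly miss recognition that CD107a reveals, probably because antigen is scarce, so it cannot rule out self-reactivity.

That gap concerns weak stimulation. These targets are saturated with a strong agonist, a standard way to elicit cytokine. I support using TNFα alone. Block secretion after one hour, and pass batches that respond clearly above unloaded splenocytes.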